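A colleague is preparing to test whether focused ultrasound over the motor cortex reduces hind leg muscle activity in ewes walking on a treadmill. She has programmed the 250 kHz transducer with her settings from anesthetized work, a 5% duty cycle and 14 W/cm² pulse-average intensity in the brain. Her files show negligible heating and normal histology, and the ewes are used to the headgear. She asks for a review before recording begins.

Carrying over settings that left tissue unharmed is customary, but anesthesia hides whether they disturb the animal. Most awake ewes may shake their heads or move abruptly at this intensity, even when acclimated, spoiling the muscle recordings. She should first sonicate each ewe for about ten seconds, lower the intensity after any reaction, and repeat until the ewe stays calm. She can expect to finish near 5 W/cm² in the brain, where modest suppression can still be detected. That estimate rests on limited evidence, so each ewe's behavior should decide its dose.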